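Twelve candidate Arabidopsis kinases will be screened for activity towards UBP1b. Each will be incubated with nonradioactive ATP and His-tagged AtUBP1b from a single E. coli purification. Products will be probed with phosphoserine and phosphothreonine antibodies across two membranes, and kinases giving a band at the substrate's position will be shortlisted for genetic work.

Scoring bands as present or absent could shortlist all twelve kinases, including inactive ones, because AtUBP1b is phosphorylated before it leaves E. coli and already reacts with both antibodies. We will therefore check the stock by blotting about 5 µg with and without lambda phosphatase. Treatment will not be trusted to erase the background, since blots read without quantification show only partial loss. Each membrane will carry an equally loaded no-kinase reaction from the same preparation, and a candidate will advance only if its signal exceeds that lane.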